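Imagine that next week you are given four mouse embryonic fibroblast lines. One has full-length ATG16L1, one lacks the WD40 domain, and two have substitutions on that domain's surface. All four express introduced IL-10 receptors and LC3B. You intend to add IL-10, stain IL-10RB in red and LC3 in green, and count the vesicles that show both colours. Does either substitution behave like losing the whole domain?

If you add only the cytokine, you will see red dots and green dots that hardly ever coincide, even in your full-length line. How could a mutant look much worse than that?

So you give bafilomycin A1 first, to all four lines. Now the full-length cells show substantial overlap, the deletion shows less, and you have a range to work within. Nobody has settled the best schedule, but begin with 75 to 100 nanomolar for one to two hours. Keep it on while you add IL-10 at 50 nanograms per millilitre for half an hour.

In each cell, ask what fraction of red vesicles are also green. Write down the number of red vesicles too, because the deletion has fewer early ones, and its defect need not be specific to LC3. Shift one channel to measure coincidence by chance. Run the drug by itself as well, and if that yields as many double-positive vesicles per cell, don't attribute them to IL-10.

When your two controls come apart, set the deletion at zero and full-length at one. Place each substitution on that scale, and label the axis "relative overlap under bafilomycin".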